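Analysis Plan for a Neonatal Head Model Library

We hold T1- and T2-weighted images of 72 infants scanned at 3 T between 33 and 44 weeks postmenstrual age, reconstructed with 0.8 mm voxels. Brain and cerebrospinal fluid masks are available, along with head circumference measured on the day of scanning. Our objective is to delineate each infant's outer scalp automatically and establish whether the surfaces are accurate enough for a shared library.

After excluding cropped or distorted scalps, we will threshold T1 at the value maximising w0 × w1 × (m0 − m1)², where the w terms are class proportions and the m terms are class mean intensities. Masks will be filled in three planes and reduced to single-voxel boundaries. Removing brain and cerebrospinal fluid from each filled mask will yield combined skull and scalp.

The comparator will be T1-only Betsurf. T2 will be withheld unless it demonstrably improves accuracy, because it can almost double Betsurf's mean error and inflate tail errors further, in preterm and term infants alike.

Since these expectations may not transfer between scanners, three infants will be traced at each of 33, 37, 40 and 44 weeks. Additional raters will repeat two to establish the error floor. We acknowledge that tracing on T1 may favour T1 methods.

Bidirectional nearest-boundary distances will be plotted against age as per-infant means, 95th percentiles and maxima. Given comparable means, the smallest tails will determine the choice. Model and tape circumferences will be assessed for correlation and bias.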